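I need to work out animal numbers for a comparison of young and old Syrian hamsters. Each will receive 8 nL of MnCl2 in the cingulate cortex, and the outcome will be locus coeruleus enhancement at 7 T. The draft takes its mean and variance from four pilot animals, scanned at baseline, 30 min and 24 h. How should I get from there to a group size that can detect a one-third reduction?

The whole calculation would rest on one reading, taken a day after a brief input. When material is removed as well as delivered, such a reading may hold only a remnant. Small fibrin clots injected into a rat's brain circulation are like this: they lodge, yet a day later there may be none to count.

If hamster brainstem sheds manganese similarly, I would be trying to detect a third of a remnant. At the same noise, half the difference needs about four times the animals. I might order far too many, or mistake an age difference in clearance for one in delivery.

The long route is no reason to scan late. In mice, the locus coeruleus is enhanced at 6 h and has declined by 24 h, probably because the injection site empties. It is the nearer globus pallidus and substantia nigra that keep gaining, possibly via relays. I can only suspect this in hamsters, so I will pilot both ages with added scans at 2, 6 and 12 h, checking the neighbouring ventricle for spillover. That should show when the signal is strongest, and I will calculate group size from the mean and variance at that time.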